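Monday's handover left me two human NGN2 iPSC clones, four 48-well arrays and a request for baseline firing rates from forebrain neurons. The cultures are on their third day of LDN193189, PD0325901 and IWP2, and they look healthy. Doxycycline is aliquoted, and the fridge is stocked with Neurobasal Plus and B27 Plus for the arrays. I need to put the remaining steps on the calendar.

I must keep Plus off these neurons for seven days after replating, which means ordering standard Neurobasal and B27 minus vitamin A today. Used immediately, Plus would raise HOXA1 and lower TBR1 despite the patterning, leaving me with convincing firing rates from the wrong kind of neuron. My calendar will have three more inhibitor days, a wash, two doxycycline days and then the retinoid-free week on the arrays. Only afterward will I open the Plus bottles. Spare wells from both clones will let me check those two genes and FOXG1 a fortnight after plating.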